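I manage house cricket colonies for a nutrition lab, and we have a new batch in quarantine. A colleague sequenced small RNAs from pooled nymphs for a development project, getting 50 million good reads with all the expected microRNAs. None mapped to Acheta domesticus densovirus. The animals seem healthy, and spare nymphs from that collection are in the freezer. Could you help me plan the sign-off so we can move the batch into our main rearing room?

Make a direct densovirus PCR on this batch the condition for moving it. Sequencing tells you which RNAs the animals cut into small pieces, and a resident virus may be missing from that pool. In mosquito cells, persistent densovirus can leave an excellent library with no viral reads. That evidence is narrow and does not establish what crickets do, so check your own animals.

1. Keep the batch quarantined and list its status as undetermined.
2. Extract DNA from the frozen nymphs and from fresh samples taken across all the bins.
3. Amplify two separate viral targets and a cricket gene. Run a known positive and an extraction blank alongside them.
4. Check that the viral targets agree. If only one amplifies, repeat and try further regions, since an integrated fragment can give a product.
5. If you need evidence of transcription, run RT-PCR on DNase-treated RNA, with a control lacking reverse transcriptase.

A confirmed positive outweighs the sequencing and should stop the move. With controlled negatives, sign off as "virus not detected in the sampled animals."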